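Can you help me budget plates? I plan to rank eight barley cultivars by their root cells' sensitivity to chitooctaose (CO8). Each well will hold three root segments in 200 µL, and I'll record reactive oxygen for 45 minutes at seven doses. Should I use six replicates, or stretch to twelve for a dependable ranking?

Before counting wells, notice that each keeps a substrate together with possible enzymes. Such mixtures go on turning starting material into products, and replication can't average away that bias. In water extracts of dried blood, the metabolite NAD+ can increase even when frozen, probably because enzymes remain active.

Your enzymes would be root chitinases, and your substrate CO8. Medicago roots can break down about half in 10 minutes. I only suspect this of barley, but a cultivar that digests quickly could rank as insensitive, however precisely you measure it.

Spend your first plates on following bath CO8 by MALDI-TOF for each cultivar. Compare solvent alone with 1 mM acetazolamide, given for 30 minutes beforehand and kept in with the CO8. That treatment slows loss and strengthens the burst in Medicago. Check its effects on the unrelated elicitor flg22 and on tissue-free luminescence too. If barley loses CO8 and the inhibitor cleanly protects it, choose six replicates with inhibitor and six without. If loss is negligible, omit it and let the pilot's scatter set your replication.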